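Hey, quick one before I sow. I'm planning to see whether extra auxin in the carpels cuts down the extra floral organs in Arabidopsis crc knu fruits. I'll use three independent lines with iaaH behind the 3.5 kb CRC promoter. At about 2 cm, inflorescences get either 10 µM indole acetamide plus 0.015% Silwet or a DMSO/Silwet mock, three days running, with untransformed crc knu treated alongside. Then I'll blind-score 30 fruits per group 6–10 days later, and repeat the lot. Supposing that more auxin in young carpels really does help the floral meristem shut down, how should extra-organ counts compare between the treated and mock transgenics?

Let's start with what separates our two groups. Both carry the same insertion and get Silwet, so with DMSO matched, the difference is the precursor. Could iaaH already be making auxin from the plant's own indole acetamide? A little, yes, and that wouldn't cancel if it shut the meristem down so well that nothing remained to rescue. But the endogenous pool is small relative to a repeated 10 µM supply, so saturation is unlikely. We can see any baseline shift by comparing mock transgenics with mock untransformed plants.

Next, Arabidopsis has amidases of its own, so the precursor could yield some auxin outside the CRC domain. Our treated untransformed plants measure that contribution, and we'd expect it to be smaller than the response with iaaH expressed in the carpels.

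Then we have timing. A bud takes roughly nine or ten days to go from carpel initiation to opening, so the oldest fruits we score will have been well developed when treated. That could dilute the effect, although the crc knu meristem keeps making organs beyond the normal stopping point, which widens our window. We should match positions along the stem and favour the youngest fruits near day ten.

So, if the hypothesis holds, we expect fewer extra organs in treated than in mock transgenics across the three lines, probably as a partial rescue, with little or no reduction in untransformed crc knu. The design supports that comparison, so go ahead and sow.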